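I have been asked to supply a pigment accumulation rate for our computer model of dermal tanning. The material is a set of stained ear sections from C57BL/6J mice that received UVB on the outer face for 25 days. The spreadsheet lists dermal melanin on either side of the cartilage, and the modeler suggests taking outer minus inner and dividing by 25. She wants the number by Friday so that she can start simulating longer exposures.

These numbers arise from a living ear in which both faces can respond. Under repeated one-sided UVB, dermal melanin climbs on the lit face and sinks below normal on the other, leaving the sum roughly steady. Her subtraction would count the inner loss as extra gain. With equal baselines and a conserved sum, I would hand her double the local increase, and her model would accumulate pigment that the dermis as a whole never gained.

So I need matched sham ears, stained and thresholded alongside treated sections. I will measure melanin-positive area per millimeter of ear, which adds across faces, and average by mouse. Calling the treated means E and S and the corresponding sham means E0 and S0, I will send three average daily rates with confidence intervals: (E − E0)/25, (S − S0)/25 and their sum. Only the last represents net accumulation.

The pattern rests on one laboratory's evidence, so I must check our own S/S0. Transport across the cartilage is unproven and stays a hypothesis. Without shams, I can give her only an asymmetry.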